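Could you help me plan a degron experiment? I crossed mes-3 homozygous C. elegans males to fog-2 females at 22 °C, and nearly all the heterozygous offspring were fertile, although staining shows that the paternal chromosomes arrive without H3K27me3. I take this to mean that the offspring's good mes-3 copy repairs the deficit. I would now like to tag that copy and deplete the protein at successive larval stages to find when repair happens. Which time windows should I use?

Hold off on choosing windows, because your cross has not shown that zygotic repair occurs. Sterility from unmarked sperm reportedly appears when mothers are both mes-3/+ and homozygous for temperature-sensitive fem-2. Yours were neither. With those mothers, expect roughly seven in ten heterozygous offspring to be sterile despite their good copy. Maternal background and temperature therefore need attention first.

1. Make a mes-3(bn35)/hT2-GFP; fem-2(b245ts) stock, maintain it at 15 °C, and draw both parents from it.
2. Put L4 hermaphrodites at 24 °C. Their feminized, GFP-positive daughters will be your mothers once you have confirmed that they cannot self.
3. Grow the males at 15 °C. Take GFP-negative sons of heterozygous mothers for unmarked sperm and their GFP-positive brothers for controls. You do not need another homozygous generation.
4. Mate at 15 °C and leave the offspring there until adulthood. Repeat your original cross during the same weeks.
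5. Score hermaphrodite sterility in three or more independent experiments, comparing the sperm types within each offspring genotype. Proceed only when the fem-2 cross gives high sterility with unmarked sperm and little with marked sperm.
6. Replace fem-2 with fog-2 while keeping the mothers mes-3/+. Separately, keep fem-2 and rear the offspring at 22 °C. Give all these mothers the same temperature history. These checks matter because the background requirement was reported without comparative data, its mechanism is unknown, and 15 °C is simply the condition known to work.
7. Estimate zygotic protection as the sterile fraction of homozygotes minus that of their heterozygous siblings in the unmarked-sperm cross. Expect a modest gap.

If that gap is reproducible, build the degron in the validated background and choose sample sizes to detect a modest change. Try continuous depletion before narrower windows. Report any timing result with the maternal genotype and temperatures, since it may not apply to wild-type animals.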